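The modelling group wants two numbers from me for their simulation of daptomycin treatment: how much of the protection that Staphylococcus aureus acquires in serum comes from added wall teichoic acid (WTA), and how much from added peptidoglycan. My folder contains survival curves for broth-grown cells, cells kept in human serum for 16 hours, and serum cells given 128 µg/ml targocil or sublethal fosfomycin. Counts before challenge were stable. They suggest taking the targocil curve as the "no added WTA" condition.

Everything they fit will inherit that label, and I have no measurement to support it. A large multiple of the broth MIC does not guarantee a block in serum. Targocil, acting at export, can leave D-alanylated WTA above its starting level at exactly this dose. If that happened here, the model could assign WTA too little protection and give the remainder to peptidoglycan.

I need a reference condition whose wall I have actually examined. Inhibiting TarO, the first step, is the better starting point, so I will set up tarocin A1 at 64 µg/ml and, separately, tunicamycin at 128 µg/ml, present from start to finish. Their agreement matters especially here, because tunicamycin can touch peptidoglycan synthesis and blur the two quantities I am meant to separate. I will rerun targocil, fosfomycin, serum-only and broth groups beside them, on one serum lot. Colony counts will tell me whether the doses are sublethal, though not whether they work.

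From equal numbers of cells I will extract WTA, run native polyacrylamide gels with alcian blue, and determine D-alanine enzymatically in each extract. Each readout gives a remaining fraction, (inhibitor − broth)/(serum − broth). Only a group near zero on both earns the label "no added WTA". If none qualifies, I adjust the dose or inhibitor. Support for these concentrations is limited to one strain background, so that could happen.

I will also measure peptidoglycan in every group by fluorescent D-amino acid incorporation. All daptomycin challenges, even those of broth cells, will take place in serum to keep protein binding constant.

The WTA term may still turn out to be negligible, since tolerance can survive a complete block of the rise. I would then have grounds for saying so. I will send the curves with their wall measurements, noting that baseline WTA was never removed and that the two contributions need not be additive.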